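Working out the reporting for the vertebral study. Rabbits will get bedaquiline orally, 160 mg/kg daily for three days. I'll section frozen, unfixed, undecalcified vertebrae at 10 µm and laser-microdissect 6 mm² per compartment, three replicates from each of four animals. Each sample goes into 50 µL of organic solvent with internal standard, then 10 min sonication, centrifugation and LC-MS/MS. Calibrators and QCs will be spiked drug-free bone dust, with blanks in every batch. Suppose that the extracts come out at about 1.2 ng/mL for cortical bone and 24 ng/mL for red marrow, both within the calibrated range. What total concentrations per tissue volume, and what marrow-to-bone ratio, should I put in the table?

Each sample is 6 mm² × 0.01 mm = 0.06 mm³, or 0.06 µL of tissue. Extraction into 50 µL dilutes it about 833-fold. The cortical extract contains 0.06 ng and the marrow extract 1.2 ng, giving 1.0 and 20 µg per mL of tissue.

The ratio would be inflated if mineralised bone held back drug that marrow released, and spiked dust would not fully reveal that. But the sections are only 10 µm thick, they are sonicated in organic solvent, and bedaquiline is very lipophilic and not a strong calcium chelator. Cortex would have to retain about 95% of its drug to account for the whole gap, which is implausible here. Much higher levels in cellular, lipid-containing marrow fit the drug's chemistry.

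The straightforward calculation stands. I'll average the three replicates within each rabbit and give the spread across the four animals. The table will show total bedaquiline of 1.0 µg/cm³ in cortical bone and 20 µg/cm³ in red marrow, with a marrow-to-bone ratio of 20:1.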